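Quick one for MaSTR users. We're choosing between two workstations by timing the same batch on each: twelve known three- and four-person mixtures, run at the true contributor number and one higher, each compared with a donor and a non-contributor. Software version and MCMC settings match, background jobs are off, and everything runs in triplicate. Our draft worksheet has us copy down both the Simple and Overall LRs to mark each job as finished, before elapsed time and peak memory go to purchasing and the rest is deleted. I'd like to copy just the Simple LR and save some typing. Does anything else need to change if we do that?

The Simple and Overall LRs are worth recording together in casework or validation, where the weight of evidence is the result and someone may later need to defend how it was calculated. Here the numbers are deleted, and purchasing receives only elapsed time and peak memory. An LR on this worksheet just shows that a job got through its comparison.

Does one value show that as well as two? A Simple LR copied from the finished results means that the deconvolution ran and the reference profile was compared. The Overall LR comes from the same analysis, so copying it adds little evidence of completion. A job that failed to produce results would still leave an obvious blank.

Could dropping it change the work being timed? It could if the proposal were to switch off a calculation, but only the transcription is changing. Both machines still process the same mixtures, contributor numbers and references with the same software version and MCMC settings. Their processor and memory demands do not depend on what someone types afterward.

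Might the second number expose a problem that matters to the purchase? LRs will vary between replicates because the sampling is stochastic, and adding a contributor may shift them considerably, especially for non-contributors. That matters when judging an interpretation, but nobody is using this worksheet to assess convergence or accuracy. Even a non-contributor result of zero serves as a completion mark. Any verification of the chosen machine for casework would be a separate exercise with its own retained records.

As for the fairness of the timing, background jobs are off, triplicates will show the run-to-run scatter, and the higher contributor numbers give both machines a demanding load. None of those protections relies on the Overall LR.

Each pass contains 48 comparisons, so three passes on two machines make 288 entries that would be typed and then discarded unused. Copy just the Simple LR. Nothing else needs to change.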